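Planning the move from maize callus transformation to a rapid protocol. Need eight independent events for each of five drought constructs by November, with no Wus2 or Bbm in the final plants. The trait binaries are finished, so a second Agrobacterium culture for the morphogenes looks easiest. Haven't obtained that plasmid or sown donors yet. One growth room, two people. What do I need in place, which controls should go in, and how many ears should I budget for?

Sow donors and request the morphogene plasmid now. Allow roughly three months to ears and another two to three to genotyped plantlets, so November T0 plants means sowing by about May. T1 seed takes three to four months more. Sow weekly for four to six weeks, and borrow greenhouse space or buy in ears if possible.

Mixed infection suits your finished binaries. Ask for a Wus2 vector designed for altruistic transformation, and check on the map that a strong promoter such as PLTP drives Wus2 itself, not just Bbm. Enough WUS protein must be made to stimulate neighbouring cells that received only the trait, so the weak Axig1:Wus2 cassette used in single-vector protocols may give you no events. The vector should have a visible marker and a different selection from your trait T-DNA, or none. Use the same strain for both cultures, ideally LBA4404 Thy- with a compatible ternary helper, and start the transfer agreement immediately. Check that your selection works quickly in your genotype, as Hra with imazapyr does.

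Infect 1.5 to 2 mm embryos, usually 9 to 12 days after pollination. Start with nine parts trait strain to one part morphogene strain, at an OD of about 0.4 to 0.7 with 200 µM acetosyringone. Co-cultivate for one to three days at 21°C, rest for about a week, then mature and root under selection.

Split the first ears among a fluorescent reporter plus morphogene strain, reporter alone, and uninfected embryos with and without selection. These test delivery, morphogene benefit, escapes and tissue health. Try 4:1 alongside 9:1. If delivery is good but no reporter-positive shoots form, suspect too little Wus2 before adding more embryos.

For budgeting, I'd assume two usable events per hundred embryos until the pilot says otherwise. Forty events then needs 2,000 embryos, or about 25 ears at 80 each. Plan on 40 ears from about 50 plants to cover the pilot and failures, spreading every construct across several ears.

Keep one event per embryo, check trait copy number, and test for morphogenes and backbone by PCR, since some co-integration will happen. Aim for twelve candidates per construct, and reserve room for them as the donors finish. If the plasmid is late or the pilot disappoints, your callus protocol is the fallback, but it is slower, so start it on the first ears.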